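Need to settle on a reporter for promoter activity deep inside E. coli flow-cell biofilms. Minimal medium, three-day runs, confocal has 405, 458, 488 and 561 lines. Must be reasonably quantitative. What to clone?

I'd clone superfolder GFP behind your promoter, in single copy, with a constitutive mScarlet-I reference, and image sequentially at 488 and 561. Both need oxygen to mature, but you can supply that at the endpoint. Stop translation with chloramphenicol or another inhibitor your strain is sensitive to, then flow aerated, carbon-free buffer until the deep signal stops rising, allowing a few hours. Use parallel channels for different days.

Report the green to red ratio, which largely corrects for cell density and partly for signal loss with depth. A control with both colors expressed constitutively shows the remaining depth bias, and imaging it before and after aeration tells you whether oxygen was limiting at all.

If you need live time courses from anoxic layers, choose a flavin-binding reporter instead, exciting at 458 and collecting about 480 to 540 nm. These need no oxygen but are much dimmer, so they suit strong promoters. I'd use iLOV, since EcFbFP bleaches readily and, when strongly expressed in minimal medium, can fade despite steady promoter activity, partly through degradation. Before committing, check that iLOV tracks your GFP fusion aerobically in the same medium, and check the signal against a reporter-free biofilm. Don't rely on a red reference in anoxic layers.

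Stable reporters show accumulated expression, especially in slowly growing interior cells. An ASV degradation tag gets you closer to current activity, but costs signal, and degradation can itself vary with depth, so start untagged unless you need to see shutoff.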